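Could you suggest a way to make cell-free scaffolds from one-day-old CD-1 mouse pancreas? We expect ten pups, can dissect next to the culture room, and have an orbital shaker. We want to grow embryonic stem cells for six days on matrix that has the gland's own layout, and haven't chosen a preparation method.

Your difficulty is wanting shape from a tissue so young. Early in development, cells may hold up the matrix as much as it holds them, so that even gentle extraction lets it slump. That is probably why newborn pancreas turns dense in dilute NaOH. You would still have collagen and laminin, but would lose the layout you want.

Crosslink it first, while the cells are intact. Use EDC, since aldehydes would fix the cell contents too. Shake fresh glands for 5 minutes at room temperature in newly made 5 mM EDC in 0.1 M MES, pH 4.7. Then give them 2 hours in acetone, about 20 minutes in 10 mM NaOH until transparent, and 2 hours in DNase I at 37°C, rinsing with water after every step. Lobules and basement membranes survive this. Wash for three days in PBS with antibiotics, equilibrate in medium for 4 hours, and seed.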